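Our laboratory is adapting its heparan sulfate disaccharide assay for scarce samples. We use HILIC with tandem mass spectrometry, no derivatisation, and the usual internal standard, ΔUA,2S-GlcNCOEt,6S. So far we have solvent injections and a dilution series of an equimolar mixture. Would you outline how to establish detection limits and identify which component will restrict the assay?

The customary route is to compare peaks with solvent noise and assume that the most sulfated compound fails first. This misses signal supplied by the internal standard itself. Such background can leave its near twin, ΔUA,2S-GlcNAc,6S, about an order of magnitude harder to measure than all the others. Neither the cause nor the generality of that gap is settled, so test your system.

Above all, put replicate blanks containing just the internal standard near the head of the queue, and monitor every analyte. Include different spike levels, since background from the standard will rise with its dose. Inspect your uncorrected curves too, looking for a plateau or positive intercept.

Settle on the smallest reproducibly measured spike and recalibrate, dividing each analyte's summed fragment areas by the standard's area. Your estimated detection limit is 3.3s/slope, with s being that quotient's standard deviation across spiked blanks. Verify it using repeated low standards, and recheck whenever the lot, spike or instrument changes.

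Should the spiked blanks prove empty, move on to sulfate loss, adducts, adsorption and matrix suppression.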